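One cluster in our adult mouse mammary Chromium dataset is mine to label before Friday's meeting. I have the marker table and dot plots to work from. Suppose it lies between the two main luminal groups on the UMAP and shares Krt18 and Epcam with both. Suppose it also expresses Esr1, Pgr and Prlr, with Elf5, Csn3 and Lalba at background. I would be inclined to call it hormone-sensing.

I should first separate the lineage-specific genes from those every luminal cell expresses. Krt18 and Epcam belong to both lineages, so sharing them says nothing about mixed identity. I would suspect doublets in this tissue, and run the full screen with a synthetic mixture, if the cluster carried hormone-sensing and alveolar markers together. Here every lineage-specific marker is hormone-sensing, which leaves no mixture to explain, wherever the UMAP places it. Ordinary marker-based annotation is right, and I'll present it on Friday as hormone-sensing luminal cells.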